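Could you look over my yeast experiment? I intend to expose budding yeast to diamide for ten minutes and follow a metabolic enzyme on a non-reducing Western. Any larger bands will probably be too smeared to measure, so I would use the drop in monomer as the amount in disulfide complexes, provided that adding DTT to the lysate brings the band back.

Your DTT goes in before electrophoresis, erasing the sizes you want to know. With MITF in peroxide-treated human melanocytes, the monomer band fades although most protein detected by reduction after separation ran near monomer size. Your enzyme needs checking, so compare unreduced and reduced lane totals. If signal is missing, soak an excised unreduced lane in 500 mM DTT (65 °C, 15 minutes), run it across a second, reducing gel and blot. Complexes may be recovered poorly, so skip percentages. Score diagonal signal at monomer size as monomer, and spots below the diagonal as released from complexes.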